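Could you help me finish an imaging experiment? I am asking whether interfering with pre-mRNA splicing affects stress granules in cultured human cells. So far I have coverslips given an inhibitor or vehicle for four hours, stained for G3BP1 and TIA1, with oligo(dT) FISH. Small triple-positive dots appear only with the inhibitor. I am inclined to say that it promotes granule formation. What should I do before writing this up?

Your conclusion could be backwards. Blocking splicing suppresses canonical granules, but unstressed controls have almost none to lose, and your stains also mark other assemblies.

1. Most importantly, repeat both treatments with and without arsenite (0.25 mM, last 30 minutes). Score percent positive cells and granule area, nesting areas within experiments. Try several pretreatment lengths, since granules can shrink long before disappearing.
2. Call your dots "stress-like granules" while comparing them with arsenite granules. Profile eIF3b, eIF4B and RPS6 separately, apply cycloheximide (100 μg/ml, 30 minutes), pretreat with ISRIB (5 μM, 3 hours), and measure phosphorylated over total eIF2α. Missing markers, resistance to both drugs and unchanged phosphorylation together argue against canonical granules.
3. Confirm suppression with an unrelated inhibitor, SF3B1 knockdown and thapsigargin stress.
4. Test the likely cause, cytoplasmic mRNA depletion, by FISH, washout and mRNA transfection, including transfected cells without arsenite. Check that arsenite still raises eIF2α phosphorylation and that ethynyluridine incorporation continues.

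Titrate everything, because the evidence rests largely on one cell line.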